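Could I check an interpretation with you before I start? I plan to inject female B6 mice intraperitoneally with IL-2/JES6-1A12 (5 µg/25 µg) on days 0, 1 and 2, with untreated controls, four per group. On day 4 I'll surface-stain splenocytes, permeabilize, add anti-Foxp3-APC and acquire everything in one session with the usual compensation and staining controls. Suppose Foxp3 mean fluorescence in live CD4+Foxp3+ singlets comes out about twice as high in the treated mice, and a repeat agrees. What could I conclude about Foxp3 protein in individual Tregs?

The first thing I'd think about is cell size. Two days after the last dose, many of your Tregs will be cycling and enlarged, and a cytometer measures total fluorescence per cell. Could bigger cells simply look brighter? They do have somewhat more autofluorescence and nonspecific binding, but autofluorescence is low in the APC channel, and a good Foxp3 stain sits far above background. If background were roughly a tenth of the control signal, even doubling it would add only about 10%, well short of your difference. And if a larger cell is brighter because it holds more Foxp3, that is a real increase per cell, which is what you're asking about.

The treated spleens will also contain many more Tregs, but gating on Foxp3+ singlets means that their number doesn't itself raise the mean. Staining and acquiring together keeps the groups comparable, and the direction makes biological sense, since this complex directs IL-2 to CD25-high cells, where STAT5 promotes Foxp3 transcription.

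So yes, with a consistent difference across mice and a repeat that agrees, you could conclude that splenic Tregs from treated mice contain more Foxp3 protein per cell on day 4, roughly twice as much on average as judged by staining. I'd report the fold change with each mouse as one data point, and overlay the histograms to show whether the whole population shifted or a brighter subset emerged.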